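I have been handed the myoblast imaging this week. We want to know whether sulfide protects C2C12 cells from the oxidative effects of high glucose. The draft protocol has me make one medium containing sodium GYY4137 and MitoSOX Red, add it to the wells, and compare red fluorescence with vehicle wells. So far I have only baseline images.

Red signal arises when working probe reaches mitochondria and is oxidized, so losing probe looks like protection. GYY4137 can quench MitoSOX in worm agar, though evidence is thin and my medium may differ. I'll test cell-free mixtures with xanthine and xanthine oxidase, calculating (dye with donor − donor alone) / (dye with vehicle − vehicle alone). A ratio below one, beyond replicate scatter, rules out sharing medium. I'll also pilot treating first, washing, and staining all wells in donor-free medium. Nearly black cells will make me suspect the probe.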